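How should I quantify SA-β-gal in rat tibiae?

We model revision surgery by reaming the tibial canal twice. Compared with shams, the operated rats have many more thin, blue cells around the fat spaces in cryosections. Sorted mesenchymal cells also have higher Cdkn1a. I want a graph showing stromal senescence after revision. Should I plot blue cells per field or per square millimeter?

Use marrow area, but identify those cells first. Thin blue profiles may be adipocyte rims. In repeatedly injured mouse marrow, stroma turns into fat cells, which carry most of this staining. Rats need their own check, and your qPCR cannot provide it because sorting loses most adipocytes.

Stain for perilipin and LepR, on adjacent sections if necessary. For each rat, plot cell density and the fraction stained blue, separately for adipocytes and perilipin-negative LepR-positive stroma. Your stromal claim needs that second population's blue fraction to exceed the sham value.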